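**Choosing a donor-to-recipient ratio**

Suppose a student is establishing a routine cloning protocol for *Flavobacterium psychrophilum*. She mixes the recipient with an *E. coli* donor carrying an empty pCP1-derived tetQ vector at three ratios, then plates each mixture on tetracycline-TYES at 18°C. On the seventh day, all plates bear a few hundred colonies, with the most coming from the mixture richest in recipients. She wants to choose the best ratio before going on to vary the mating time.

Ranking the ratios requires counts that reflect transfer, and hers may not. Under this selection, recipients lacking any plasmid can yield hundreds of colonies within six or seven days. Choosing the fullest plate could simply optimize background growth.

She should therefore repair the selection first. Substituting aac(6′)-aph(2″) for the tetQ coding sequence, under the same expression signals, allows selection on 10 µg/mL gentamicin. True transconjugants then typically emerge in three to four days.

Each ratio needs a companion mating with plasmid-free donors, identical in cell numbers, plate batch and incubation. She should read the plates daily, pick while the companions remain empty, restreak beside the parent, and verify by plasmid extraction. The ratios can then be ranked by this quantity:

Frequency = (colonies × fraction confirmed) / (fraction plated × total viable recipients).

Gentamicin makes selection cleaner, with no demonstrated effect on transfer itself. Support for the substitution is narrow, so the companion plates also test whether it holds for her strain.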